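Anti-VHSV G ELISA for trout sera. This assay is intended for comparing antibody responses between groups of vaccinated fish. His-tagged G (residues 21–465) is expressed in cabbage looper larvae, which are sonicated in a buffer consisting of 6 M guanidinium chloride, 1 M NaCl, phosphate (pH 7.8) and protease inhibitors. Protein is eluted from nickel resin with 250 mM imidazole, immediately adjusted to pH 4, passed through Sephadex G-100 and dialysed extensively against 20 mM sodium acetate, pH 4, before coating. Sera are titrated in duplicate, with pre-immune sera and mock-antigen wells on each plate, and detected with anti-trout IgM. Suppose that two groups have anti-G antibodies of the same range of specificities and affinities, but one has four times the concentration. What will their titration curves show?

Extraction in 6 M guanidinium chloride unfolds G, and dialysis at pH 4 may not restore its native conformation, so antibodies to conformational epitopes may be under-detected. This would distort a comparison between groups recognising different epitopes. Here, however, specificities and affinities are matched, so the same fraction of each group's antibodies can bind and the loss cancels. Only near-total loss of recognised epitopes would defeat the comparison, which is unlikely with polyclonal sera and a long antigen offering many linear epitopes.

Nonspecific trout IgM binding, or binding to larval contaminants, need not scale with anti-G concentration and could compress the apparent difference. It would matter where it approached the specific signal, mainly at low serum dilutions or in weak responders, and the mock-antigen wells and pre-immune sera allow it to be recognised and corrected.

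The background-corrected curves should therefore have the same shape and run parallel against log dilution, with the stronger group displaced fourfold towards higher dilution, equal to two doubling steps or 0.6 log10 units. Both will reach the same plateau if saturation is achieved. Midpoint or fixed-cutoff titres will differ about fourfold, although absorbances at a single dilution generally will not.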